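A reference with activity of its own distorts whatever is measured against it.

In worm embryos, fluorescent dextran serves as a passive yardstick for proteins gathering at the division spindle. Yet dextran gathers there too, for unknown reasons, so dividing by its signal can cancel real enrichment.

In rat spinal surgery, a buffer-soaked collagen sponge is the control for drug delivery. It attracts macrophages into nearby nerves by itself, and because every group receives one, the operation gets blamed for those immune cells.

**Exercise**

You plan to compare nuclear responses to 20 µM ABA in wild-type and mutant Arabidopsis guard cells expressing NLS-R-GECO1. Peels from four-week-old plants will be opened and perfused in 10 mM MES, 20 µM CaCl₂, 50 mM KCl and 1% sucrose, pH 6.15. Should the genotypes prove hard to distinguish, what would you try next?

**Solution**

Both groups share a supposedly quiet condition, and any activity it causes will blur their difference. Like dextran, the baseline enters the denominator and can shrink amplitudes. Like the sponge, the buffer adds a response to every group. A defective mutant could thus pass as normal.

In this preparation, the culprit is known to be the 20 µM CaCl₂, which drives nuclear fluctuations despite the high potassium. Unlike a drug's carrier, it can be left out. Open stomata for three hours in full buffer, then record five minutes of baseline in the same buffer without added CaCl₂. Deliver ABA in that solution for 45 minutes. Compare genotypes once vehicle traces are flat and wild type still responds.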